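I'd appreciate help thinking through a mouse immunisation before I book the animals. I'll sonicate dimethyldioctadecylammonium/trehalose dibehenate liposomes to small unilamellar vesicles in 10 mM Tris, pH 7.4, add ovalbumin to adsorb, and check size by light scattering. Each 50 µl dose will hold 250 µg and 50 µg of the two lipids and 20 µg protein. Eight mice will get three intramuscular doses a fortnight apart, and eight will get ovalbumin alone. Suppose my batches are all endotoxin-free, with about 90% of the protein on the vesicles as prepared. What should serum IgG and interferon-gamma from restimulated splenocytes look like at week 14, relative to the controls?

This adjuvant is usually used as larger, multilamellar vesicles, and it relies on positive charge to hold antigen at the injection site and on trehalose dibehenate to activate Mincle. Sonication preserves both. Ovalbumin is negatively charged at pH 7.4, your low-salt buffer favours adsorption, and 90% binding confirms that it suits the method.

Small vesicles might drain away before forming a depot, but these are rigid and strongly cationic, and they aggregate on meeting tissue salt and protein. Adding ovalbumin may itself enlarge them, so measure size afterwards. Size could shift the response somewhat, but is unlikely to erase it. The lack of endotoxin is no obstacle either, because Mincle signalling does not need TLR4, and clean ovalbumin makes a weaker control.

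Week 14 falls about ten weeks after the last dose, so the effector peak will have passed, but antibody and memory T cells should comfortably persist.

Expect clearly higher anti-ovalbumin IgG with liposomes, as a rough estimate ten- to a thousandfold, with IgG1 plus IgG2c or IgG2a depending on strain. Controls should have low or variable titres, mostly IgG1. Ovalbumin-restimulated splenocytes should give clearly more interferon-gamma, with controls near background. I would book the animals as planned.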